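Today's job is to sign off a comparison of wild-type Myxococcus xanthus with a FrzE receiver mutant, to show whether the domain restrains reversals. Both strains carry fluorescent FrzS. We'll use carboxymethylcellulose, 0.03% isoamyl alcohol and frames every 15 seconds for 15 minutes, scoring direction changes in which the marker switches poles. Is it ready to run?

Stick-slip jerks could pass for reversals, but requiring a pole switch already excludes them.

I do pause at stimulating a pathway that has lost its inhibitor and then counting switches. That pairing can silence switching, probably by overloading the pathway, and make an inhibitor look like something the cell needs in order to respond. It takes a strong stimulus, though. On this surface, receiver mutants stall only above roughly 0.075% alcohol.

Our 0.03% is less than half of that, well within the range where the mutant reverses more often than wild type. The ordinary reading holds, and extra reversals will mean lost restraint. I'll approve the plan as written, divide verified reversals by tracked time for each strain, and compare the two rates directly.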